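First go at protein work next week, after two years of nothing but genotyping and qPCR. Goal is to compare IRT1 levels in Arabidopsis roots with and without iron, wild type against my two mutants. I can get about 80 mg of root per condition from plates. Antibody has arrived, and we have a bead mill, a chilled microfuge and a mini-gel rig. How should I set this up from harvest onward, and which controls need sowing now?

I'd blot total root extracts, since 80 mg is plenty for induced IRT1.

1. Sow wild type and both mutants for both treatments, with three independent replicates. Add an irt1 knockout, if available, to identify the band, and spare wild type for practice. Iron-starved wild type is your positive control.

2. Grow for 7 to 10 days, then transfer for three days to either 50 µM Fe-EDTA or iron-free medium with 300 µM ferrozine.

3. Harvest at the same time of day, blot dry, weigh, freeze in liquid nitrogen and mill frozen.

4. Add 3 µL per mg of 62.5 mM Tris pH 6.8, 2% SDS, 10% glycerol and protease inhibitors. Spin for ten minutes at full speed at room temperature, because SDS precipitates when cold.

5. Measure the supernatant by BCA, then add 50 mM DTT and dye. Warm at 37°C for 20 minutes, as stronger heating can aggregate IRT1.

6. Run 15 to 20 µg on a 12% gel, transfer to PVDF and image Ponceau staining for normalization.

7. Block in 5% milk, probe overnight at 4°C at the datasheet dilution, and detect with a matching HRP secondary and ECL.

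Expect a band around 35 kDa in starved roots. If it's weak, confirm induction by qPCR on spare roots, then pool tissue for a microsomal preparation. Higher IRT1 bands could be ubiquitinated forms or aggregates, which direct SDS extraction can promote. If your practice blot shows them, compare with roots extracted cold in 1% dodecyl maltoside and left in sample buffer overnight at room temperature. Bands that fade as the lower one strengthens are probably aggregates.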